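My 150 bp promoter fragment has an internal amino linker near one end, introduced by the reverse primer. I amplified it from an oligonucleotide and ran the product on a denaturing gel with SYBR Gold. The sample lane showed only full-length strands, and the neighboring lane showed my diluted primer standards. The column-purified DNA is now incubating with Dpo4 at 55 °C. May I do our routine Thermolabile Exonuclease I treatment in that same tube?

Yes. Same-tube digestion causes trouble when leftover primers pair at 37 °C and Dpo4 extends them into exonuclease-resistant dimers. Your sensitive gel detected the standards but no primer in the sample, so an intervening cleanup is unnecessary.

Cool the reaction, add 0.5 µl of enzyme per 100 µl, and allow 4 minutes at 37 °C. Leave it on ice until the block is at 80 °C, then heat for 1 minute. Column-purify with two washes, elute in 10 mM Tris-HCl, pH 8.0, and run your usual final gels.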